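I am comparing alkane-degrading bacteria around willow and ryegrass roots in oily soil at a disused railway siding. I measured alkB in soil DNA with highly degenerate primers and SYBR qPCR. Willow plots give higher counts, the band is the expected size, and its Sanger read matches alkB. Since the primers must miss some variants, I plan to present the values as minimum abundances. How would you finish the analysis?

Deep-sequence the products and assay uncontaminated soil from the site before comparing the plants, and drop the word "minimum". Broad primers can amplify unrelated genes, which SYBR counts even when the band and Sanger read look convincing. I can't say how much this affects your primers, so check directly.

Include high, low and background samples covering both plants. Put adapters on every primer and retain the qPCR proportions. Merge and filter the reads, cluster at about 97% identity, and search a general nucleotide database. Start with 70% identity and coverage against known alkB, then inspect annotations and a tree containing verified references and a related outgroup.

Calculate each sample's fraction of target reads, both including and excluding unresolved reads as target, and multiply its count by each fraction. Treat this as a sensitivity check, since reamplification distorts proportions. See whether willow still exceeds ryegrass and background. If the fractions are low or enrichment over background disappears, redesign the primers around confirmed local sequences. Until then, report apparent copies that may be inflated.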